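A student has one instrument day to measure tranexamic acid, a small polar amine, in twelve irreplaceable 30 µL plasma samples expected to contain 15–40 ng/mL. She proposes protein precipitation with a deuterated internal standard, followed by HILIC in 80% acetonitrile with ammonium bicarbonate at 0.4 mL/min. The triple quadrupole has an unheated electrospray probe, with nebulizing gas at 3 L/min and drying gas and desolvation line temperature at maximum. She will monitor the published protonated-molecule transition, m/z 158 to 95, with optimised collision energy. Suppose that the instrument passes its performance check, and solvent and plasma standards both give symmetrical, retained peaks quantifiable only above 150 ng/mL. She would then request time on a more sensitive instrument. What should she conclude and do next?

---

The method falls short by about tenfold, and the question is whether the instrument lacks sensitivity or the analyte is arriving at a mass that nobody is monitoring. Plasma suppression and poor recovery cannot explain the shortfall, because solvent standards are equally weak. Retained, symmetrical peaks argue against serious column losses. Collision energy has been optimised, and the performance check makes a general fault unlikely, although it says little about this compound in this eluent.

That leaves ion formation. Ammonium could compete for charge, but a primary amine should hold a proton better than ammonia. Bicarbonate could form a carbamate with the amine, although that should largely revert in positive electrospray. Acetonitrile is the stronger suspect. Besides making up 80% of the eluent, it accepts hydrogen bonds from protonated primary amines and can remain attached in the gas phase. An unheated probe receiving 0.4 mL/min may leave such clusters intact, and the drying settings can go no higher. The published transition may have suited a hotter source.

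Much of the tranexamic acid could therefore be arriving as the protonated acetonitrile adduct, 41 units heavier, at m/z 199. A quadrupole selecting 158 would discard it equally in solvent and plasma, leaving small but well-shaped peaks. Collision energy acts after that selection and could not recover the loss. This fits the observations but remains a hypothesis, and testing it takes minutes.

She should inject a strong standard in the actual mobile phase at the working flow, acquire a full scan, and compare 158 with 199 and any other coeluting ions. If 199 dominates, she should optimise its fragmentation, probably to 158 or 95, and shift the internal standard's precursor by the same 41 units. Since losing solvent is not very selective, blank plasma and replicate spikes at and below 15 ng/mL must show clean, accurate quantification before any irreplaceable sample is used.

The instrument has not yet been shown to be inadequate. The next step is to look for the adduct and quantify through it today, requesting another instrument only if that fails.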